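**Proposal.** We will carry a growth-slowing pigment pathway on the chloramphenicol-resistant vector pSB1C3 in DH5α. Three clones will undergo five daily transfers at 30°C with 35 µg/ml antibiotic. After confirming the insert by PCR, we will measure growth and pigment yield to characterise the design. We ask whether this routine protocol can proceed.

**Review.** The design is assessed only after prolonged, costly growth, during which variants that ease the cost tend to spread. Heat-sensitive yeast can likewise seem rescued by a deletion when they have actually recovered their unstable protein, possibly through a selected mutation. Independent isolates can mislead together.

Here the pathway and antibiotic supply the pressure. All three clones might adapt, pass the insert check, and make the design appear less taxing than it is.

One route is known in pSU8 and pSW vectors with difficult inserts. Chloramphenicol at 25–40 µg/ml can select an IS10 insertion immediately upstream of cat, which probably raises resistance and enlarges only the backbone, by 1.3 kb. IS10 has been reported in DH5α, although extending this to your cassette and insert is conjecture.

Before proceeding, compare six daily 1:1000 passages at 10 and 40 µg/ml, sizing backbone and insert against the starting DNA. Sequence across the cat promoter if the backbone grows. Meanwhile, select at about 10 µg/ml from transformation, provided that stops untransformed cells.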